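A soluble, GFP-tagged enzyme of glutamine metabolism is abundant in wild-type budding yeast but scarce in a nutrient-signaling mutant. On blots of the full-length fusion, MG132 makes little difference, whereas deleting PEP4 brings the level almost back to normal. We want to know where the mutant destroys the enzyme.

The usual inference, vacuolar degradation, mistakes abundance for location. At steady state, abundance = synthesis / (vacuolar + other decay + dilution rate constants). Deleting PEP4 might lower the other decay constant by altering nutrient signaling, giving identical rescue. That mechanism is untested, so derive predictions that separate the two.

Delivery without digestion should fill the double mutant's CMAC-stained vacuoles. Because GFP resists digestion, mutants retaining Pep4 should show luminal fluorescence and Pep4-dependent free GFP. Altered signaling may instead change phosphatase-sensitive gel mobility. Check all three, and leave the site unresolved if the rescued enzyme is cytoplasmic.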